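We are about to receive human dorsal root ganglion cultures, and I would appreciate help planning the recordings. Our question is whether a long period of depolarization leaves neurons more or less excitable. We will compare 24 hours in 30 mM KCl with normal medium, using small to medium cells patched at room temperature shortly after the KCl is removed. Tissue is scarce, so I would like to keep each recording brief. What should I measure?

The usual first choice is step rheobase, found by increasing a square pulse until one spike appears. It is quick, but it could spend your tissue on a misleading negative. In these human neurons, a day of KCl generally has no clear effect on that value, although the cells need more current on a ramp and fire less when driven hard. Plan the recordings around those two changes.

1. Prepare treated and control coverslips from each donor. Keep the delay after washout short and similar, since a day in normal medium partly undoes the rise in ramp threshold.
2. Start every cell at −60 mV and deliver both 1 s ramps and 1 s steps. Increase each by 100 pA, with an upper limit of 10 nA. Note the smallest ramp and the smallest step that evoke a spike.
3. Count spikes at one, two, three and four times that cell's step rheobase. Go all the way to four, because that is where treated human cells fire less than controls. The absolute currents will vary from cell to cell.
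4. When no ramp evokes a spike, confirm that a step does, and retain the cell as a ramp failure. Report the fraction in each group, but do not rest your conclusion on it. In human cultures it does not clearly distinguish the groups by itself.
5. Assign those failures 10 nA and compare ramp rheobase across all cells. State the assigned value, because a different limit would give a different effect size.
6. Repeat the comparison using only cells that fired to ramps. Expect a marginal difference here, as you have removed the cells that were hardest to excite.

A briefer version would first need a pilot on treated and control cells from the same preparations, showing that step rheobase separates them. With so little tissue, put your cells into the complete protocol.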